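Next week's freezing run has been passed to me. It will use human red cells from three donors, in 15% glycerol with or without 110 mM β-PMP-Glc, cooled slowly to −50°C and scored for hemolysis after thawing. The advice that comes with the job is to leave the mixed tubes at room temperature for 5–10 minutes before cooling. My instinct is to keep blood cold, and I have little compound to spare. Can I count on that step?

Yes, I can. The step is known to work for these cells at this dose and glycerol concentration, so I needn't spend compound proving it again. I should expect about half the cells to come through intact, compared with around a third of those in plain glycerol. That still means plenty of hemolysis, and red supernatants won't mean that the run has failed.

Following my instinct would cost me the whole benefit. Up to ten minutes on ice, like no wait at all, leaves only about one cell in five intact. Nobody has pinned down why warmth is needed, but the result doesn't depend on knowing.

What I do need to control is the clock, since survival drops again with a 30-minute wait. Mixing all three donors' tubes at leisure would give them unequal exposures. I will write out staggered mixing and loading times, pair each additive tube with a control from the same donor, and start cooling each pair after exactly eight minutes on the bench.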